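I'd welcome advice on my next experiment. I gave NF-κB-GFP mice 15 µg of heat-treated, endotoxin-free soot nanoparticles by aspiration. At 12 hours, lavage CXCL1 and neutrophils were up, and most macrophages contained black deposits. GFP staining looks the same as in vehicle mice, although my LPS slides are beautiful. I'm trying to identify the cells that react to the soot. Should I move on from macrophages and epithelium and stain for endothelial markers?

Keep both candidates, because your slides have excluded neither. A weak sterile stimulus can recruit neutrophils without producing visible GFP anywhere. Sensitivity is the likely explanation, though it is unproven, and your LPS slides say only that a large response is visible. Another lineage marker will not solve that.

Repeat the exposure and measure RNA in isolated cells. Ordinary wild-type mice will do. Allow four or more independent preparations each for soot, vehicle and LPS. Harvest at 12 hours, provided whole-lung transcripts peak there, and take additional macrophages at 3 and 6 hours.

Sort the lavage macrophages to exclude neutrophils. Digest perfused lungs with dispase, remove CD45-positive cells and fibroblasts, and check the remainder for pro-surfactant protein C.

Run qPCR for Nfkbia, Nfkbiz, Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b and Nos2. Calculate 2^(−ΔΔCt) using Actb and Hprt as references and each population's vehicle samples as its baseline.

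Accept any population with repeatable increases in several genes, even if it is GFP-negative. Black deposits show only ingestion. Finally, see whether Cxcl1 induction in either fraction fits your lavage result.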